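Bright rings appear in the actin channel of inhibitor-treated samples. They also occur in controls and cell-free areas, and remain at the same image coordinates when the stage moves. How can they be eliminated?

These are almost certainly diffraction rings from dust in the light path, since they stay put when the sample moves.

Image a uniform fluorescent slide in every channel. Rings confined to the actin channel implicate its filter cube or illumination path. If all channels show them, switch objectives, and clean the original if they vanish. Otherwise, loosen and rotate the camera slightly. Dust on its window stays on the same pixels, whereas dirt upstream shifts.

Use a hand blower first, then lens tissue with an approved cleaner. Leave dichroics and internal optics to your facility or service engineer.

If rings persist, or for existing images, apply flat-field correction. Subtract a dark frame from both the image and a same-channel reference (the median of about 20 uniform fields), then divide image by reference.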